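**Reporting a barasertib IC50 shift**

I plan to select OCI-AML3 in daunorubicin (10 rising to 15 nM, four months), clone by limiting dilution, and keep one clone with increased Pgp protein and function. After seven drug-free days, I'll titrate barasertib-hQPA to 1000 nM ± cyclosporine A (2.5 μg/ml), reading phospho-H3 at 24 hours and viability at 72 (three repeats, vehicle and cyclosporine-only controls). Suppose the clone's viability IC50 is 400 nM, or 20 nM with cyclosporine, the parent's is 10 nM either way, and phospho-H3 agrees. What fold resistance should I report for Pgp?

The clone is 400/10 = 40-fold resistant. Cyclosporine shifts its IC50 by 400/20 = 20-fold, leaving 20/10 = 2-fold resistance. The unchanged parental IC50 argues against general sensitisation by cyclosporine, and the phospho-H3 agreement indicates restored Aurora B inhibition, as expected if more drug stays inside the cells.

Daunorubicin could also have selected for MRP, which cyclosporine can partly inhibit. To change the interpretation, however, MRP would have to be upregulated, export barasertib-hQPA efficiently and be substantially blocked at about 2 μM cyclosporine. Barasertib-hQPA is a recognised Pgp substrate, whereas MRP is not an established route of resistance to it, and this clone has demonstrably increased Pgp protein and function. A large MRP contribution is therefore unlikely. Any pump left unaffected by cyclosporine must fit within the residual 2-fold, which incomplete Pgp blockade could equally explain.

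Report 40-fold resistance relative to the parent (400 versus 10 nM), predominantly attributable to Pgp, with 20-fold reversal by cyclosporine A. If one number is needed for the Pgp-associated component, use the 20-fold cyclosporine-sensitive shift, leaving the remaining 2-fold unassigned.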